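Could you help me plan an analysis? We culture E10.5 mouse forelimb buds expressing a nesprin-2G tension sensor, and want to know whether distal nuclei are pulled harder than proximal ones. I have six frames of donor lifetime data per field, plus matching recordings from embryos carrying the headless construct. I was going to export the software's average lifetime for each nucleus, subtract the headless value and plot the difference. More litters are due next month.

Hold off on subtracting. Truncated controls usually show more FRET, and so shorter lifetimes, than their sensors, even in embryos. However, nesprin-2G and NEMP1 controls can read longer in mouse limb buds, making tension appear negative. The evidence comes from one laboratory and the cause is unproven, so test your own constructs.

Refit first, because the software's average includes fast light that is probably autofluorescence.

1. Fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. Use one exponential if two are unsupported.
2. Segment the envelopes and pool each one's six frames, sacrificing faster dynamics.
3. Fix τauto and the response at the field's values, since single nuclei rarely support two free lifetimes. Fit A, B and τsignal, and report τsignal.
4. Scan the window's end point and cut it by one automatic goodness-of-fit rule, before background inflates the lifetime.

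Then establish what your baseline means.

5. Image a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), but leaves zero force unknown.
6. Confirm that headless localises like the sensor, then compare their means. Equal spread does not indicate failure.
7. Check that headless reads alike proximally and distally. A shift shared with the sensor suggests an artefact.
8. Treat next month's buds with Rho-kinase inhibitor or vehicle. Inhibition should shorten the sensor's lifetime. Also stretch some by micro-aspiration and test both mean and variance, since the distribution may only broaden.
9. Compare distal with proximal sensor lifetimes, counting each embryo once. This gives relative tension, without piconewton values.

Accept a properly localised, stable headless construct as baseline if it reads shorter and inhibition moves the sensor at least partway towards it. If it reads longer, skip the subtraction. That alone establishes neither compression nor a broken sensor, and step 9 stands provided steps 7 and 8 hold.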